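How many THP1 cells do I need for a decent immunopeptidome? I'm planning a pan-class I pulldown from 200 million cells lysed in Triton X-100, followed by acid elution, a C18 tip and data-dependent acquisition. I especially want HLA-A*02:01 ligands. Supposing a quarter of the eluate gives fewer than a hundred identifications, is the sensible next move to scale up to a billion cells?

Change the cleanup first. C18 carries detergents and polymers along with your peptides. They coelute, suppress peptide ionization and take up fragmentation events, so an eluate that gives almost nothing can still hold hundreds of identifiable peptides.

Use hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA), which retains peptides while removing those contaminants. For heavily contaminated class I preparations from lines like THP1, expect roughly three times the identifications of C18, with some variation. Part of that advantage may come from peptide loss when C18 is loaded without trifluoroacetic acid, but removing contaminants helps either way. PHEA works with hydrophobic alleles, so your interest in A*02:01 is no obstacle.

1. Make binding solvent, which is 90% acetonitrile with 20 mM ammonium formate, pH 3.
2. Pack 10 µl PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip, spinning at 350g for 1 minute.
3. Rinse with 100 µl each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, in that order.
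4. Equilibrate twice with binding solvent.
5. Dry your peptides, dissolve them in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and load. The high acetonitrile content is what makes them bind.
6. Wash with 100 µl binding solvent.
7. Elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.
8. Dry the combined eluates and redissolve them in your usual injection solvent.

If the count stays low, look for detergent peaks or polymer ladders overlapping the peptides. Polyethylene glycol gives peaks 44 Da apart. When you see these, pass the remaining sample through a fresh PHEA tip.

Stay at 200 million cells and use PHEA for this pulldown. If you have already desalted by the time you read this, dry the remaining three quarters and load that onto the PHEA tip.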